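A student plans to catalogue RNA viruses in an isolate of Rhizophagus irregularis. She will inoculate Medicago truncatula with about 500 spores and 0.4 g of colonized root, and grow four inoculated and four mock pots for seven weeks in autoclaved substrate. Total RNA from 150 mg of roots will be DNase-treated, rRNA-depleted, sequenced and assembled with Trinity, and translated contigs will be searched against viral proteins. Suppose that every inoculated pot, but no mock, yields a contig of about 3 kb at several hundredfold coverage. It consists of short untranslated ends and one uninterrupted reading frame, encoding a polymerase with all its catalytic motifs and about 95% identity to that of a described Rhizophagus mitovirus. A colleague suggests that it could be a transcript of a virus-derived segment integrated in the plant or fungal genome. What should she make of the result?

Let's draw the three possible sources: the plant genome, the fungal genome and a replicating virus. The colleague's idea is reasonable, because mitovirus-derived segments do occur in host genomes, and DNase wouldn't remove their transcripts.

If we start with the plant, the mocks share its genome but yield no contig. We would need an insertion expressed only during colonization that also happens to be 95% identical to a Rhizophagus virus, which is very unlikely.

The mocks can't exclude a fungal insertion, so here we look at the sequence. Integrated copies are usually partial or decayed, and often weakly expressed or joined to host sequence. We have a genome-sized RNA with short untranslated ends, an intact polymerase and several hundredfold coverage, even though the fungus supplies only a minority of root RNA. A recent, complete, strongly transcribed insertion could mimic that, but it requires several coincidences, whereas an ordinary mitovirus predicts every feature.

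She should therefore report a mitovirus associated with this isolate, very probably replicating in the fungal mitochondria and a strain of the described species. If we want to close the remaining gap, PCR on spore DNA, with a fungal gene as a positive control, should be negative while RT-PCR is positive.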